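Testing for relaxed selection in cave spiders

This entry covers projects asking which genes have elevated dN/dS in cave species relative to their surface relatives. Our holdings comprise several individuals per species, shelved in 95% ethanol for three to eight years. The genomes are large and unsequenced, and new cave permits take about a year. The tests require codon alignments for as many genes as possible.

Build the alignments from RNA in the existing specimens. Such spiders can still provide thousands of shared single-copy genes, whereas capture limits the scan to baited loci and shotgun reads mostly cover noncoding DNA.

1. Pilot a few animals, including the oldest. Reserve vouchers and spares, because extraction destroys the specimen and its failure rate is unknown.
2. Blot each dry, powder it whole over liquid nitrogen, and extract in 900 µl TRIzol, scaling up for large bodies. Add 8 µl glycogen to carry scarce RNA.
3. Choose extracts by their full Bioanalyzer Pico traces, since a natural 28S break can distort integrity scores.
4. Make amplified cDNA to compensate for low input. Sequence 500–700 bp Nextera XT libraries with 250 bp paired ends.
5. Assemble with Trinity, which joins overlapping fragments. Aim for BUSCO recovery near 90%, checking fragmented genes separately because they supply fewer codons.
6. Remove redundant, prey and microbial transcripts before assigning orthologs and aligning codons, because false matches distort dN/dS.
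7. Reserve permit applications for species that repeatedly fail, since the others need no new collecting.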